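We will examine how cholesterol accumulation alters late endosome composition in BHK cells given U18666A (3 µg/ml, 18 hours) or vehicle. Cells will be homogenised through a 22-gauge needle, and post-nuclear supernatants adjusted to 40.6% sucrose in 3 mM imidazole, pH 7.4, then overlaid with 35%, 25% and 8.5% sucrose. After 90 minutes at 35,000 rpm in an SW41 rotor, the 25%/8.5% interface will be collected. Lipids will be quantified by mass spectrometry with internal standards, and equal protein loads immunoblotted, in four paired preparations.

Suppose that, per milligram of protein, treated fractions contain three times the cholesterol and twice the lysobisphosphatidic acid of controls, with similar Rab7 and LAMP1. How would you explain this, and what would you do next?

We are comparing whatever floats to one interface, so let's ask whether cholesterol loading changes what arrives there. The 8.5% and 25% layers bracket densities of roughly 1.03 to 1.10 g/ml. Extra lipid should make late endosomes slightly lighter, but cholesterol itself is around 1.05 g/ml, and the organelles retain their protein. They are unlikely to leave that broad window.

Could other membranes join them, or shift our protein denominator? Enough ordinary membrane to triple cholesterol should dilute Rab7 and LAMP1 per milligram, yet both hold steady. Nor would it double lysobisphosphatidic acid (LBPA), which is characteristic of late endosomes and lysosomes. Our fractions therefore look comparable.

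We can read this as real lipid accumulation. U18666A inhibits NPC1, trapping cholesterol in late endosomes, while the LBPA increase probably reflects more internal membrane relative to protein. Cholesterol per LBPA rises about 1.5-fold, so composition changes as well as amount. Next we would co-stain intact cells with filipin and antibodies to LBPA and LAMP1, and use electron microscopy to look for expanded internal membranes. We could then follow a drug washout to test reversibility, and use lipoprotein-depleted medium to test whether the stored cholesterol comes from LDL.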